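A culture scaffold has to hold cells, so we spin sticky peptides into its polyvinyl alcohol fibers. Cure it, wash it in water, and you have handsome fibers whose peptides have gone down the sink. Strong alkali before the first wash keeps them, though nobody knows how. Preserving a framework and retaining its cargo are separate jobs.

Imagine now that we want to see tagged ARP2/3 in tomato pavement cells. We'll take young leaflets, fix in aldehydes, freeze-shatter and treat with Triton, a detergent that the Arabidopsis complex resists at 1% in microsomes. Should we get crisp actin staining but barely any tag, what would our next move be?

Notice that we are soaking something we only assume is fastened down. The fixed cell is our scaffold, and ARP2/3 may be draining away like the peptide. We could wrongly announce that tomato has very little.

For tomato that's only a suspicion, but aldehyde-fixed Arabidopsis cells can lose the complex, however firmly microsomes hold it. The remedy there is the crosslinker MBS, and swapping in saponin remains untested. So try twenty minutes in 400 µM MBS, then an hour in 200 µM with 2% formaldehyde and 0.5% glutaraldehyde, each with 0.05% Triton. Permeabilize the shattered tissue in 0.1% Triton. Run MBS-free and untagged leaflets alongside at matched settings. If MBS prevents a loss, only the tagged tissue should brighten.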